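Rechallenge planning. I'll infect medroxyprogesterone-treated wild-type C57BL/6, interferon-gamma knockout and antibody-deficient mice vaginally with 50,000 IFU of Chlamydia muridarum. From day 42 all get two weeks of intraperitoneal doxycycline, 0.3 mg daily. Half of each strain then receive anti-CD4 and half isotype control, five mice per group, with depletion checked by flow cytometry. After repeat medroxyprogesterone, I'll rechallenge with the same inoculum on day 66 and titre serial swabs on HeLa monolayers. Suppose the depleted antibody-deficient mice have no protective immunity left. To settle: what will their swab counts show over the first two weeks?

Let's ride in with an elementary body on day 66. Is doxycycline waiting for us? The last dose was about ten days ago, and its half-life in mice is a matter of hours. Even allowing a generous twelve hours, that is roughly twenty halvings. Drug retained in bone won't bathe the genital epithelium at inhibitory levels, so neither our growth nor the HeLa titration should suffer.

Is the tissue still hospitable? Repeat medroxyprogesterone restores a susceptible epithelium. Scarring or lingering innate activation could trim early yields, but is unlikely to block infection at 50,000 IFU. We enter a cell, replicate and release progeny within roughly a day and a half. Innate defences slow us, but no antibody intercepts us, and the CD4 cells that would clear us are gone.

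So we should see all or nearly all of these mice culture-positive at the first swab, shedding at about primary-infection levels, very roughly 10^5 to 10^7 IFU during the first week. Counts may ease from that peak, but should remain high through day 14 without clearance, provided depletion is maintained. Their isotype-treated counterparts should be falling by several logs or clearing over the same period.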